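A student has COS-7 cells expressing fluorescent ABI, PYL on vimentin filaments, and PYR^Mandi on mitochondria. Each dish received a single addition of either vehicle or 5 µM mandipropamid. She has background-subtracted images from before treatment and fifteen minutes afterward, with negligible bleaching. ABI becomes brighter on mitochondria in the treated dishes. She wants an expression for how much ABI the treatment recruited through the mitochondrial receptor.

Fluorescence is proportional to the amount of tagged protein, so mitochondrial intensity M divided by whole-cell intensity T estimates the fraction of ABI there. Subtracting the starting overlap gives recruitment as Δf = (M/T)after − (M/T)before.

Two receptors would contribute to redistribution if the ligand activated both, as micromolar ABA-AM does by weakly engaging PYR^Mandi alongside PYL. These cells received only mandipropamid, which does not detectably activate PYL. No second term or dose reduction is needed. She can report Δf minus the vehicle value as recruitment through PYR^Mandi.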